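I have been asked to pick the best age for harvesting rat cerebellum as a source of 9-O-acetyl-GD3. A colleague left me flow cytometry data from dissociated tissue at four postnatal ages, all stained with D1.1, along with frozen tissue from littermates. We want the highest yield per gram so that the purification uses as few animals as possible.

The brightest age need not yield the most lipid. In pre-B leukemia, D1.1 binds many proteins, including one around 75 kDa and another around 100 kDa thought to be sialylated nucleolin. I cannot assume those bands occur in rat brain, but I can check by blotting each age with D1.1, as O-acetylated sugars on proteins can survive the procedure. Specific bands would warn me that the staining may have several sources. I will choose the age by thin-layer immuno-overlay of lipids from equal tissue weights, leaving out any alkaline cleanup.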